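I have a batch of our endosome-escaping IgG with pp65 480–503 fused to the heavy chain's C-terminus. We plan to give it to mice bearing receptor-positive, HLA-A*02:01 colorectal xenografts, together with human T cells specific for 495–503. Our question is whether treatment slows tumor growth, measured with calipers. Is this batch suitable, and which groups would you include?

Your construct is suitable. A fusion that stops at residue 503 causes trouble when presentation in cultured cells is offered as proof of cytosolic delivery, because there it also loads MHC-I externally. That purpose calls for 480–516. You are measuring tumor inhibition in mouse xenografts with an escape-competent antibody. In that setting outside loading is undetectable, and the two designs slow growth to a similar degree, so there is no reason to reclone.

Run your normal checks for purity, aggregation and endotoxin. Once tumors are established, randomize the animals by tumor volume to vehicle, unfused antibody or fusion. Give every group the same T cell preparation on the same schedule, and match the two antibody doses on a molar basis. The unfused group accounts for any effect of the antibody itself.

Set group sizes and humane endpoints beforehand, have someone blinded to treatment take the measurements, and compare growth curves with each mouse as the experimental unit. Go ahead with the 480–503 batch you have.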